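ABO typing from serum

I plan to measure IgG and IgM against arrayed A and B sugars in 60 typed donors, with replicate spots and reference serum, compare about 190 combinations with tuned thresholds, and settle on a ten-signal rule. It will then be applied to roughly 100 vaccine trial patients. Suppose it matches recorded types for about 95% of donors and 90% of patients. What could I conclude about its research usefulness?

Your rule has a strong biological signal to work with, since people generally make antibodies against the A or B antigens they lack. Even so, trying about 190 combinations with tuned thresholds on 60 donors could fit some noise, so the 95% is probably optimistic. The patients answer that concern, provided you fix the rule before looking at their recorded types. Serious overfitting would show up as a large fall in their agreement, and a drop of five points is small enough to be sampling variation.

The patients may also differ from the donors in age, illness, treatment and serum handling. Reference serum corrects for array variation, but it won't cancel lower IgM in older patients or cross-reactive antibodies induced by a vaccine. Weak antibodies could make a type A patient look like AB, for example. However, you aren't relying on those differences cancelling, because you compare each call with an independently recorded type. Whatever harm they do is already included in the 90%. Prevaccination sera are still preferable if you later relate inferred type to vaccine response.

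Finally, overall agreement could conceal poor performance in a rare group. You may have only about four AB patients, which says little about that type. Imbalance can't explain the overall result, though, since always guessing the commonest type would score only roughly 40 to 50% in most populations.

You could conclude that the method is useful for research on stored sera when red cells or typing records are unavailable. Quote about 90% agreement in an independent cohort, with a rough 95% confidence interval of 82 to 95%, and identify the donor figure as training performance. Show the results by type, and allow for about one wrong assignment in ten, which will usually weaken associations with blood group and rules out transfusion use.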